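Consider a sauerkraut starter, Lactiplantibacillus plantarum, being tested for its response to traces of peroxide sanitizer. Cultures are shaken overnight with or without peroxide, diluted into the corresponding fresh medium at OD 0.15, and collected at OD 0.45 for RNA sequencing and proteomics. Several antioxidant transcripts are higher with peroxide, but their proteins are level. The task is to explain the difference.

The density only tripled, so a third of the harvested biomass comes from the overnight culture. Untreated overnights can generate their own peroxide and may induce these enzymes even more strongly than treated ones. Controls would then inherit protein that hides real induction. Neither matching the overnight media nor finding no classic stationary-phase genes excludes this. Measure the enzymes in each inoculum, then resample after about eight doublings in exponential growth, when protein ratios should approach transcript ratios if inheritance is responsible. Withhold any claim of post-transcriptional control until then.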